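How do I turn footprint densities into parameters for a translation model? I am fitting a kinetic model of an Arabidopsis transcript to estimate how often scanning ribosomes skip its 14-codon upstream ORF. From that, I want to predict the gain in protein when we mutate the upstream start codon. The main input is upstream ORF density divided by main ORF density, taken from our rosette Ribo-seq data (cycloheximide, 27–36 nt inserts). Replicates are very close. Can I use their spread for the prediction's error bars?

Their spread misses an error that all your replicates would share. Your inserts exclude footprints of roughly 21–25 nt, attributed to ribosomes whose A-site is unfilled. These persist in cycloheximide and can be enriched at initiation sites, in the opening 25 or so codons and at termination sites. Your input ratio is therefore probably low. With other parameters fixed, the model would infer too much skipping and predict too little gain.

The effect could be minor. It is untested on uORFs directly, leans on one lab's observations and has mixed backing elsewhere, so measure it before fitting.

1. Prepare new libraries, adjusting RNase I so that monosomes and disomes both survive on a sucrose gradient. Take 20–38 nt from monosomes, which is the essential change, and 50–75 nt from disomes.
2. Map 5′ and 3′ ends at stop codons, length by length. Look for two classes with a common 5′ end and a 3′ difference of about 8–12 nt.
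3. Test the short reads for triplet phasing. Scale each class to its own total and see whether short reads lean toward starts, early codons and stops. They need not be the majority.
4. Using the original counts, obtain short, long and summed densities per codon for both ORFs. Fit to the summed ratio, which equals long-only ratio × (long share on the main ORF ÷ long share on the uORF). Refit with long reads alone to see how far the prediction moves.
5. Examine disomes on their own at the uORF stop. A 5′ end about 30 nt upstream of the monosome's marks a collision, while 33 or 36 nt marks one or two codons of spacing. Such queues hold ribosomes that your ratio omits.

If new libraries are impossible, state your size window, describe the input as a probable underestimate and show how the prediction responds to higher values. There is no established factor to plug in.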